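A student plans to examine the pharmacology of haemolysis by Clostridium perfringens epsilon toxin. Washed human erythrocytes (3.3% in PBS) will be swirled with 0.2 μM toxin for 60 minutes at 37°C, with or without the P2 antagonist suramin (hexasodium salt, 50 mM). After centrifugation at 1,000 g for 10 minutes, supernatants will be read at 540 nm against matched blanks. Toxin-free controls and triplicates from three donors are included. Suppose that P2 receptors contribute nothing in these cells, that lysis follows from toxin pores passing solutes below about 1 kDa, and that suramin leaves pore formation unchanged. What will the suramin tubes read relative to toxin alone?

The suramin tubes will read much lower than toxin alone, probably close to the toxin-free controls, even though P2 receptors play no part.

Small pores cause colloid osmotic lysis. Salts equilibrate across the membrane while haemoglobin stays trapped, so water enters until the cell bursts. An external solute too large to pass through the pores opposes this swelling.

The suramin anion is about 1.3 kDa, above the stated cutoff. At 50 mM it supplies roughly 50 mOsm of impermeant solute, enough to offset the few tens of milliosmoles at most exerted by haemoglobin. Its six negative charges also hold counterions outside, adding to the protection. With its sodium, the drug nominally adds 350 mOsm, roughly doubling the osmolarity of PBS. The cells will therefore form pores but retain most of their haemoglobin, mimicking receptor blockade in every donor.

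To distinguish these explanations, she should titrate suramin in the micromolar range, up to a few hundred micromolar, and include an inert, impermeant solute of matched osmotic strength as a control.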